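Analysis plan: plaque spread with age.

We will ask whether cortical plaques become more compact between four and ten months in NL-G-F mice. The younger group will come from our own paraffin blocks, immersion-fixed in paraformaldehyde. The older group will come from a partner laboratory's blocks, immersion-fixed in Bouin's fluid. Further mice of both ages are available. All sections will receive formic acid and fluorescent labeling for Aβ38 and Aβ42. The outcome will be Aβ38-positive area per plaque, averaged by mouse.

Age coincides exactly with fixative in these blocks. NL-G-F plaques show diffuse Aβ38 halos after paraformaldehyde and compact outlines after Bouin's, which could pass for compaction with age. We will therefore collect new mice at both ages, perfuse with saline, and immerse one hemisphere in each fixative. Processing, retrieval and imaging will be identical. We will first compare hemispheres within mice and report any disagreement as fixative-dependent. Neither appearance will be called native, since that is unknown. Ages will be compared only within a single fixative.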